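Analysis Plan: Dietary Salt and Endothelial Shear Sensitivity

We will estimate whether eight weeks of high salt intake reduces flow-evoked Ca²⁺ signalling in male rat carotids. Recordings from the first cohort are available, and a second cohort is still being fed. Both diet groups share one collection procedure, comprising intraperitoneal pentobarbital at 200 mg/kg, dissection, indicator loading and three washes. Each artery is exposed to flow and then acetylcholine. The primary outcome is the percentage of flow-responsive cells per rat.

The pentobarbital is listed without a brand, and that omission could decide the outcome. Pentoject can suppress almost all flow signalling through repeated washes, while Euthatal at an equal dose does not. Sharing one procedure offers no protection, since silencing both groups would conceal a salt effect. Acetylcholine responses largely survive, so they cannot qualify an artery for inclusion.

Before comparing diets, we will retrieve the brand, manufacturer, batch and excipients. We will then tabulate control responses to agonist-free flow at 2–2.5 dyn/cm², where nearly all cells should respond, and to 100 nM acetylcholine. Loss of both will suggest damage or poor loading. Loss of flow responses alone will prompt a perfusion check and cast suspicion on the drug.

Because the brand evidence comes from a single laboratory, we will compare our product with CO₂ in a few normally fed rats. If it suppresses flow responses, the first cohort will be reported as uninformative about shear sensitivity. The second cohort will be killed with CO₂, and diets will be compared within cohorts.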